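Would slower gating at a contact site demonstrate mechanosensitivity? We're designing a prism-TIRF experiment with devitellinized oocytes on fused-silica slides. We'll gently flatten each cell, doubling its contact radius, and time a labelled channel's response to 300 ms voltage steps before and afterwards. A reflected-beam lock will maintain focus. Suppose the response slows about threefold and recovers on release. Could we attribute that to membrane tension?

Focus drift is the first thing a reviewer would raise, and your lock takes care of it.

Flattening also enlarges the region shut away from the bath, though. Behind any close-fitting insulator, more membrane must then draw its charge along a longer resistive path, and the delay grows roughly with the square of the radius.

Oocytes seal against clean glass, and I'd suspect the same on silica. Doubling the radius could quadruple the charging time, reversibly, while the electrodes look fine. A channel wholly indifferent to tension could give your result.

To separate the explanations, maintain a layer of saline beneath the cell with a polymer cushion that fits inside the evanescent field. Passivating with albumin buys only a few nanometres. On glass, high-molecular-weight polyethylenimine works, positive charge notwithstanding. Try 750 kDa polymer at about 8.6 mg/mL in saline for 30 minutes on cleaned slides, then rinse well and keep them wet.

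It isn't established that this cushion holds on silica or under compression. Record di-8-ANEPPS responses from the contact on bare and coated slides, at both degrees of flattening, and consider tension only if charging stays several times faster than the channel in both positions.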